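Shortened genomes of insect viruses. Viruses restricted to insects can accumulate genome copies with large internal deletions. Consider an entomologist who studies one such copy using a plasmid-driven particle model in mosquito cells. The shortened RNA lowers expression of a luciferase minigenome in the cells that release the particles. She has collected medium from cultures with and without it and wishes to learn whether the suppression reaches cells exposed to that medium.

Recipient luminescence reflects both the genomes delivered and the machinery available to copy them. Adding nucleoprotein and polymerase increases brightness but may conceal interference, probably by relieving competition. Untransfected recipients should therefore supply the main result, as long as their control signal is well above background and responds to dilution.

Test each medium on both untransfected and supplemented cells, expressing each signal as a fraction of its own deletion-free control. Suppression seen only without supplementation indicates masking. The pairing matters because the precedent, Tacaribe virus, may not predict insect systems.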